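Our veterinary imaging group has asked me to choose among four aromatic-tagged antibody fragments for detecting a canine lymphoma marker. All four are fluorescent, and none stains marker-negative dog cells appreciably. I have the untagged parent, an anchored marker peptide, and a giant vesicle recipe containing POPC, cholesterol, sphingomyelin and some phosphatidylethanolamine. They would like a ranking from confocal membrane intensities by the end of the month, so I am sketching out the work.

The tempting plan is to put peptide into that recipe and pick the brightest fragment. That might simply select the one most attracted to lipid. Both cholesterol and phosphatidylethanolamine promote epitope-independent binding of aromatic conjugates, and my vesicles would lack the carbohydrate layer that probably protects the dog cells.

So I need a dark blank before I rank anything. I'll identify the stickiest candidate on peptide-free vesicles, then test it at working concentration across 0–5 mol% DSPE-PEG2000, scaling the other lipids down together. For each batch I'll score at least 20 equators as membrane intensity over background. The lowest PEG fraction that brings it level with the parent becomes my recipe. I'm pencilling in 3 mol%, but support for that number is slim, and any lipid change means titrating again.

Then I'll electroform with one peptide per 250 lipids, alongside empty and alanine-mutant batches. Candidates qualify only if they light up the intact marker alone. I'll verify the order on marker-positive dog cells, since PEG need not reproduce their affinities.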